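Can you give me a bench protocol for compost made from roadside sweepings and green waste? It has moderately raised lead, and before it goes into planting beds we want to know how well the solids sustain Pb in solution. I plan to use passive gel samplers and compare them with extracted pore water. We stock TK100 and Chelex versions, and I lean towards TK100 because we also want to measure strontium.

A DGT reading comes from metal diffusing through a gel onto a resin, which depletes the adjacent solution and draws more metal off the solids. A resin that changes the local chemistry can add to that release. In heavily contaminated soil, TK100 reads about three to ten times more Pb than Chelex, probably through acidification, although method or run differences may contribute. Moderately contaminated compost is outside that range of experience, so check before relying on TK100 for Pb.

1. Expose both sampler types to a stirred, pH-buffered Pb standard and correct any calibration error. Do this before attributing any difference to the resin.
2. Wet sieved compost to 100% water holding capacity and incubate for 24 hours. Deploy paired triplicates for 24 hours, keeping everything at 24 °C. Measure pH at each face and Pb in the pore water.
3. Elute Chelex for 24 hours in 10 mL of 1 M HNO3. Elute TK100 in successive 10 mL portions of HCl, using 0.01 M for one hour, 2 M for 24 hours and 6 M for 24 hours. Measure Pb in the third portion.
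4. Find bound mass from m = ce(Vlayer + Veluate)/fe, where ce is eluate concentration and the volumes are those of the resin layer and eluate. Use a recovery, fe, of 0.95 for Chelex and 0.56 for TK100.
5. Find cDGT = mΔg/(DAt) from the diffusion layer thickness Δg, diffusion coefficient D, window area A and time t.
6. Divide cDGT by pore water Pb to get R. Unless there is measurement error, a value above 1 indicates mobilization, which can also occur at lower values.
7. Compare the pairs. Matching results allow either resin. Higher TK100 readings with acidification favour Chelex, and without acidification their cause stays open.

Make Chelex your first choice for Pb resupply, while recognising that it isn't proven exact. Measure Sr with TK100, because Chelex reads it roughly 5–30 times lower.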